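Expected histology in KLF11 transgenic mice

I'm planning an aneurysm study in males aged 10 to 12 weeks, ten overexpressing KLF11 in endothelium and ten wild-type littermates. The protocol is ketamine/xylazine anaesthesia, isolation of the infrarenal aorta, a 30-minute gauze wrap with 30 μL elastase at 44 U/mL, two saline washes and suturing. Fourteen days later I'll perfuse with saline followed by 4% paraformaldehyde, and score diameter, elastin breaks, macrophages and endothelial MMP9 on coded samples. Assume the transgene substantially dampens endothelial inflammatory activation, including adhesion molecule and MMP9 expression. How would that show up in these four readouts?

My first question is whether the endothelium survives to exert its effect. If elastase stripped the lining, both genotypes could look alike and endothelial MMP9 would be meaningless. But the enzyme is applied outside an intact, perfused vessel and then washed away. It must cross the adventitia and media, and any reaching the lumen meets flowing blood rich in protease inhibitors. Erasing the effect would take extensive, lasting denudation, whereas I'd expect patchy injury at most, with time for repair. A CD31 co-stain, useful anyway for assigning MMP9 to endothelium, would confirm coverage.

I also wonder whether direct digestion could swamp the protection. The initial elastin damage should be equal in both groups, but enlargement over two weeks depends heavily on recruited leukocytes. These must cross luminal or adventitial microvascular endothelium, where the transgene acts.

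I therefore expect the transgenics to show smaller diameters, fewer elastin breaks, fewer macrophages and weaker endothelial MMP9 staining than their littermates. MMP9 most directly reflects the transgene, while the other three reflect reduced recruitment and subsequent proteolysis. Protection should be partial, with some dilation and elastin damage remaining from the elastase itself.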